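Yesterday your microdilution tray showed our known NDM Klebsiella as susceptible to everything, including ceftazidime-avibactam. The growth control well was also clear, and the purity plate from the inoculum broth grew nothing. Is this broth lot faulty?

Probably not. With a blank purity plate too, the tray most likely received no live bacteria. The run is invalid, so don't report those MICs.

1. Most likely, the suspension never went into the inoculum broth. Repeat from fresh overnight colonies, diluting a 0.5 McFarland suspension to about 5 × 10⁵ CFU/mL in the wells.
2. The cells may have been dead, from an old culture or disinfectant carryover. Use fresh saline, and revive the frozen stock if needed.
3. Inhibitory broth is least likely, but running a second lot alongside will check it.

Include your QC strain, and plate both the suspension and the inoculated broths. No growth from the suspension implicates the culture or saline. Replace the lot only if it fails while the other supports growth.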